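When does a failure to respond tell you mainly about the test? Put a 13-day-old mouse on spotless bedding, and it may freeze instead of crawling to its mother, probably because the place is unfamiliar. Mix in some home bedding, and its ability to approach shows.

Or deplete SEC23A, a protein that helps cells export cargo. Lightly loaded cells hardly slow down, probably thanks to a backup protein, whereas heavily loaded cells clearly do. Each effect needs an accompanying condition before you can see it.

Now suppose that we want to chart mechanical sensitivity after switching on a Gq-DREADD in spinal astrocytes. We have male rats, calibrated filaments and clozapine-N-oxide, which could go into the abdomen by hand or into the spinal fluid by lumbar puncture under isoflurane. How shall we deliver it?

One route removes normal background activity, and with it any effect that relies on that background. Touch is our home bedding, or our cargo. Without it we risk declaring the astrocytes irrelevant.

But here absence does more than shrink the effect. Nociceptive synapses weaken, whereas touch and movement during those first minutes appear to make them strengthen. So anesthetized dosing can cost you the hypersensitivity, even though you test awake. Inject 3 mg/kg intraperitoneally into habituated, conscious rats and let them roam immediately. Treat even brief anesthesia as an untested risk. If you need spinal delivery, implant a catheter days ahead and pilot awake dosing.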